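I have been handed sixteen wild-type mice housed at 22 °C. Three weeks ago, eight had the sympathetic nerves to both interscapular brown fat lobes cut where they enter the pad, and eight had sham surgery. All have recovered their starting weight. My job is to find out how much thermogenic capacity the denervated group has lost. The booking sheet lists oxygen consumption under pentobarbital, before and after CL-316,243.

Only the nerves entering the fat pad were cut, so autonomic control of the heart and lungs is intact. Pentobarbital can create a misleading CL deficit when sympathetic loss is body-wide, probably because those animals cannot sustain oxygen delivery under anesthesia. That would call for awake calorimetry, but my mice have no such impairment. I will use pentobarbital as booked and benefit from the quiet traces. I will record a stable baseline at 33 °C, inject CL at 1 mg/kg subcutaneously, and compare the rise between groups, adjusting for body mass.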